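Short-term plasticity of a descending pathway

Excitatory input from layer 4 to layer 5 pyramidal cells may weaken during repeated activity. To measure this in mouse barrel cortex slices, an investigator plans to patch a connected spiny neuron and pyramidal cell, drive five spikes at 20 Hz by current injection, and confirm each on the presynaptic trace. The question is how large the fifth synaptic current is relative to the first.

The conventional measurement is appropriate. Parvalbumin interneurons need attention when input strength is estimated by glutamate uncaging, which excites them too and so lowers the excitation recorded. Current injected into a single spiny neuron does not directly stimulate them, and here every presynaptic spike is confirmed. Average the sweeps containing all five spikes, including those in which transmission fails. Measure each current from the baseline just before it, and divide the fifth amplitude by the first. A ratio below one indicates depression. Report that ratio from ordinary paired recordings, without silencing interneurons.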